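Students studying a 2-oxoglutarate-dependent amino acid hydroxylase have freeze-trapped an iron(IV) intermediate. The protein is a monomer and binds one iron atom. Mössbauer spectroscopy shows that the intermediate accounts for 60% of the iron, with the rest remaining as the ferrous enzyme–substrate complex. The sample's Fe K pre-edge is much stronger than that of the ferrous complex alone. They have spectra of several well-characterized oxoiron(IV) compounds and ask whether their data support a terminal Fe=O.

An iron pre-edge gains most of its strength when short, unevenly arranged bonds mix 4p character into the 3d orbitals. A terminal oxo does this very effectively. In diiron sites, unequal oxo bridges can do it equally well, which makes area ambiguous there. This protein has one iron, so no such bridges exist and the usual reference comparison applies.

Absorption adds over all the iron in the beam. Once each spectrum is normalized to a unit edge jump and fitted with the same background procedure, the areas obey A(sample) = 0.60 A(intermediate) + 0.40 A(ferrous). Rearranging gives A(intermediate) = [A(sample) − 0.40 A(ferrous)]/0.60. Allow at least 10% error in the areas, and carry through the uncertainty in the fraction.

Similar bonding produces similar mixing, so compare this corrected area, along with peak energy and shape, with oxoiron(IV) references of matching spin state and comparable coordination. If they agree, the students should report that the pre-edge supports a terminal Fe=O. They have no need for bridged models or a test of iron equivalence.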